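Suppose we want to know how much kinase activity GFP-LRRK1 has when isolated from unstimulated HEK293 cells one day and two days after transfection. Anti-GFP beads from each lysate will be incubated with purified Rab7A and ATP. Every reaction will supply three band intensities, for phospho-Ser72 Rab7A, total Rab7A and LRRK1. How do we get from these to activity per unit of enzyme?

The usual approach is to lyse in 1% Triton X-100 and normalize to recovered LRRK1, but this underestimates activity in a way that normalization cannot repair.

To see why, let E be the amount of enzyme on the beads, k its activity per unit as prepared, and t the reaction time. At a fixed starting Rab7A concentration, while the reaction is linear, the fraction phosphorylated is proportional to k × E × t.

On unsaturated blots, phospho-Rab7A / total Rab7A tracks that fraction, and the LRRK1 band tracks E. With t held constant, it follows that:

(phospho-Rab7A / total Rab7A) / LRRK1 signal ∝ k.

The division removes E and leaves everything that affects k. Compared with 0.3% CHAPS or 1% digitonin, Triton gives similar E and lower k. Its effect therefore passes straight into the answer and has to be prevented at the bench.

Lyse both harvests in 0.3% (w/v) CHAPS with phosphatase inhibitors, and use no Triton afterward. Define background with kinase-inactive LRRK1, then compare the two days using the ratio above.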